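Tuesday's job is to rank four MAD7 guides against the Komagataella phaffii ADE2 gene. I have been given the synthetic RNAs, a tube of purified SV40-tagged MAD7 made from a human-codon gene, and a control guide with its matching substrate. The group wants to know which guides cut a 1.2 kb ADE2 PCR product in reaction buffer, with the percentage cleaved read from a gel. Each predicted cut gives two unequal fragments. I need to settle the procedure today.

A hasty ranking would mistake faint small fragments for poor cutting, since stain intensity follows DNA mass. I will sum both product bands.

Does the SV40 tag need attention? It would if I were expressing MAD7 inside K. phaffii, where editing depends heavily on the pairing of localization signal and coding sequence. Here, purified protein meets naked DNA in a tube. There is no nucleus to enter, and I set the enzyme concentration myself, so I will use the protein supplied.

I will preincubate MAD7 with a slight excess of each guide, add equal amounts of substrate in magnesium-containing buffer, and incubate at 37 °C. I will sample at 5, 15 and 60 minutes, stop with EDTA and proteinase K, and run the gel with no-guide and positive controls.

The cleaved fraction is the summed product intensity divided by product plus uncut intensity, after background subtraction. I will run triplicates and rank guides at a time before the reactions plateau. My report will describe cutting in vitro, without promising editing rates in cells.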